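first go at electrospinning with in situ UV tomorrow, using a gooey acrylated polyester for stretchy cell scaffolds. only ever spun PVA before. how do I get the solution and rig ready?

Add a carrier polymer, since gooey prepolymers usually spray. Try 15% w/v total solids, 70:30 polyester to 80 kDa PCL, in 3:1 chloroform/methanol. PCL stiffens the mat, so use about 10% high molecular weight PEO in the solids instead if you want to wash it out. Stir overnight, then add TPO at 1% of solids and wrap the vial and syringe in foil.

Start at 15 kV, 18 cm and 0.8 mL/h, with fume extraction, a grounded collector and UV eyewear. Aim 365 nm light at the collector and shade the needle to prevent clogging.

First, check that a thin, dried smear cures within seconds. If it stays tacky or fibers merge, blanket the collector with nitrogen. Before adding cells, post-cure, vacuum dry, and wash thoroughly in ethanol, then PBS.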